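How much does a missing signal tell me? T cells can recognise normal cells and release their granules while making hardly any of the cytokine TNFα, probably because cytokine production takes stronger stimulation. A TNFα screen would pass them as harmless.

I also read that a salt-loving microbe's actin can assemble well enough to be spun down, yet give no light-scattering signal. Its filaments probably have to bundle before they show. Each test apparently asks more than the experimenter meant to ask.

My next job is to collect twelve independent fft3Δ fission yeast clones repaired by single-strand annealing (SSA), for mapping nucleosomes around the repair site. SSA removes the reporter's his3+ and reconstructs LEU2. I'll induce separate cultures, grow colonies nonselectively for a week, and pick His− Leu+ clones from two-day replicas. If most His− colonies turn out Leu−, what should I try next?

I too would be selecting on a later consequence, which real positives needn't deliver. Leucine-independent growth is my TNFα or scattering, whereas I want a DNA structure. Starting again could mean binning the very clones I need.

This mutant can hold the SSA product and still fail on the replica, for unknown reasons. So I'll return to the master plates and sequence the junction in about twenty double negatives from across the cultures, with parental and Leu+ controls. I'll keep those with intact LEU2 and the intervening DNA lost, noting their phenotype. Before changing the induction, I'll track cutting and the rebuilt junction by qPCR to see whether product simply arrives late.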